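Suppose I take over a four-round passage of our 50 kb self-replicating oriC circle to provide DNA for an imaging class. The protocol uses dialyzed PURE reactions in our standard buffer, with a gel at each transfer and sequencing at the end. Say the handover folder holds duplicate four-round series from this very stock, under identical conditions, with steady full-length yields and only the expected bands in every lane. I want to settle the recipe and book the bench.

What would make me alter a recipe like this is the tendency of bulk serial reactions to accumulate smaller DNA byproducts after about two rounds. Adding 8% dextran on both sides of the membrane suppresses them. But the folder already covers my exact job, with the same stock, the same buffer and all four rounds, and the lanes stay clean. Dextran is optional here, and I have no reason to repeat that work.

I'll follow the protocol as written. Each reaction starts at 50 pM and runs for nine hours at 37°C with shaking. An aliquot gets the usual treatment with supercoiling and repair enzymes and RNase A before going on the routine 0.5% agarose gel. The full-length supercoiled band tells me how far to dilute into the next mix, and the fourth product goes for its scheduled sequencing.

I'll book the bench for four rounds, keep the standard buffer, and prepare the final DNA for the class.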